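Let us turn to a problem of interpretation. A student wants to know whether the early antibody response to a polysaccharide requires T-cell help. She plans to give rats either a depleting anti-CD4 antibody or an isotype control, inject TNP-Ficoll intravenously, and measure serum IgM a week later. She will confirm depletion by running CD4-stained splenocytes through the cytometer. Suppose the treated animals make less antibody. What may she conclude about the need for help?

These animals are rats, and most rat marginal zone B cells display CD4. Nearly half have about as much as a helper T cell does. You would not see that in a mouse. Now recall which cells respond quickly to polysaccharides in the blood: those very B cells. Her treatment might remove the antibody producers themselves, so lower IgM would not establish a need for help.

What should she do? Before immunizing, she should take spleens from extra treated and control animals and count three populations. T cells must be identified with CD3 or TCR. Marginal zone B cells are IgM-high and IgD-low, and follicular B cells are IgD-high. For each, she multiplies its fraction of live cells by the total live splenocyte count. A single B-cell total could obscure the damage, since follicular cells should be spared.

This loss is predicted from staining and has not been measured, which is why she must look. If marginal zone numbers fall, she needs another way to remove T-cell help before drawing her conclusion.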